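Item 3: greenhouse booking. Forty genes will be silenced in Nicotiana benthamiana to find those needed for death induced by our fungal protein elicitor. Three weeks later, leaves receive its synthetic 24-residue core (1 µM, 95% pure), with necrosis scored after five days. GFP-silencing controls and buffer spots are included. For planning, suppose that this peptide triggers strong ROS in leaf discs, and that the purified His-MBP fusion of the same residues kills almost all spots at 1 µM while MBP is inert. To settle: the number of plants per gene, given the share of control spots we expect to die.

The number of plants depends on how reliably control spots die, and the only evidence of death comes from the His-MBP fusion. The screen will use the free synthetic peptide, for which the evidence is a ROS burst. ROS shows that the peptide is perceived, but perception need not lead to necrosis; flg22, for instance, gives a strong burst in this species and ordinarily no lesion.

Equal concentration and identical residues do not close that gap. A 24-residue peptide may act within minutes yet be degraded in the apoplast before it can sustain a lethal signal, whereas a large carrier may protect it, stabilise its conformation or promote clustering. Inert MBP shows that the carrier alone does not kill, but leaves open whether the peptide needs it. Purity of 95% is a lesser concern, since so small a shortfall barely changes the dose and the ROS response indicates active material.

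The near-complete killing by the fusion therefore cannot be assumed for the peptide. If control spots rarely die, silencing has almost nothing to suppress, and no practical replication will rescue the screen. The GFP and buffer controls would reveal this only after all forty genes had been silenced and nearly four weeks spent.

A five-day test can settle the rate first. Infiltrate peptide and fusion, both at 1 µM, beside buffer on about six plants of the intended age, preferably GFP-silencing controls if any are available. If the peptide kills around 90% of spots, retain it. If it kills weakly or inconsistently while the fusion works, run the screen with the fusion, using MBP as its negative control. With either reagent near 90%, eight plants per gene should reveal a fall to about 20%, treating the plant as the replicate, though subtler effects could be missed.

Plan provisionally for eight plants per gene, or 320 plus controls, and confirm the booking once that comparison has identified the reagent that reliably kills.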